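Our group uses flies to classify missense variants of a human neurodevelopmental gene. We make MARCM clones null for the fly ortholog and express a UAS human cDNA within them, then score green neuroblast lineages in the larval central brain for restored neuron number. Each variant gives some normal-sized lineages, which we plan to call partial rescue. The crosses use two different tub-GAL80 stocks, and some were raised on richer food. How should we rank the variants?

Hold off on ranking until you know that the rescued lineages lack the fly gene. In the central brain, tub-GAL80 can become heritably inactive in a neuroblast that never recombined. Its lineage expresses GFP and your cDNA, yet grows on its remaining wild-type allele. Even a dead variant will then seem partly functional. The rate depends on the insertion and can rise with richer food, so your crosses could differ for reasons unrelated to the variants.

1. Above all, add a genotype readout. Use an antibody that recognizes only the fly protein, or a GAL4-independent marker beyond the FRT on the GAL80 arm, which null clones will lack. Staining for the human protein cannot help, since both kinds of clone make it.

2. Adopt one GAL80 stock with a single GAL4 copy. Doubling GAL80 can lower background, though perhaps not to zero, and requires both copies distal to the FRT on that arm.

3. Standardize food, temperature, age and genetic background, including in the no-cDNA and reference-cDNA crosses.

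4. Leave some siblings from every cross unshocked, and average their neuroblast clones over all lobes, blank ones too. Ideally, shock FLP-free larvae as well, to separate silencing from FLP leakage. Clean wing discs are no substitute for these brains.

5. Determine genotype without knowing variant or neuron count. Rank variants on confirmed null clones, whatever their size, and list verification failures for each.

Where a cross cannot be repeated, estimate its false share, f, as matched background clones per lobe divided by induced clones per lobe. True rescue frequency is about (observed − f × control)/(1 − f), where control is the frequency of normal size in nonmutant clones. This requires that heterozygotes expressing the cDNA are normal and that induction leaves background alone. Bootstrap by brain and report it beside the raw frequency as a sensitivity analysis. A variant whose normal-sized share is about f has shown no evidence of rescue.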